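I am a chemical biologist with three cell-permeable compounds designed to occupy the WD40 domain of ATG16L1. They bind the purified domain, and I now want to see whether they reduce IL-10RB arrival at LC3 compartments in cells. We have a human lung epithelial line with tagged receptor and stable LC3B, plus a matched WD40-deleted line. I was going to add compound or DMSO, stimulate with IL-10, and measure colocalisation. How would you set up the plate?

The most important change is to put bafilomycin A1 into the comparison wells, including the DMSO controls, before adding IL-10. Otherwise your uninhibited cells will probably show so little overlap that an active compound has nothing to reduce. The receptor seems to move through LC3 compartments rapidly, and slowing trafficking and degradation is the likely reason the drug reveals it there.

You may have heard that bafilomycin shuts down WD40-dependent LC3 lipidation. That applies to the V-ATPase-driven pathway, such as the response to ionophores. It does not extend to every function of the domain, and IL-10RB overlap rises under the drug while remaining WD40-dependent.

First, establish the assay using only the full-length and deleted lines. Try 75–100 nM bafilomycin in complete medium for one to two hours, and settle on the shortest treatment giving a clear gap. The supporting evidence is slight and does not cover compound testing, so this check matters.

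Next, apply your compounds to full-length cells, with equal DMSO throughout, and pretreat with bafilomycin as established. Any surface labelling should follow on ice, with the drugs retained. Add warm medium containing the same drugs and about 50 ng/ml IL-10. After 30 minutes, fix for five minutes in 100% methanol at −20°C and stain.

For each cell, take the number of receptor vesicles with LC3 over the number of receptor vesicles altogether. Plot that denominator as well, because interfering with the domain may also reduce early vesicle formation. Bafilomycin crowds cells with autophagosomes, so include wells without IL-10 and measure coincidental overlap by displacing one channel.

Finally, calculate (compound − deletion)/(full-length − deletion), using the DMSO wells treated with bafilomycin and IL-10 for both reference values. A score approaching zero means that the compound mimics the deletion. Do not rank compounds on plates where the references fail to separate, and do not treat overlap as proof of lipidation on the receptor vesicle itself.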